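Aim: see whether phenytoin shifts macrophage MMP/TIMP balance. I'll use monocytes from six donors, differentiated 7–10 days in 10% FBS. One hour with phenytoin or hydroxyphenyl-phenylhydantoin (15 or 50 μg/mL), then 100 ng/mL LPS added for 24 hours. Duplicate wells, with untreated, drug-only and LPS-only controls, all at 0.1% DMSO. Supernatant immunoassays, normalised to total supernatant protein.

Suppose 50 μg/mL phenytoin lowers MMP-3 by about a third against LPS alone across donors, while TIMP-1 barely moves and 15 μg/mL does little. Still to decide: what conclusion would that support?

Let's sit in the well with a macrophage. After a week or more in serum, it meets roughly 200 μM phenytoin, then LPS an hour later, and secretes for a day. Its neighbour in the LPS-only well gets the same DMSO and the same wait, so the drug is the meaningful difference.

Could it simply be dying? To explain our result, we would need to lose about a third of the productive cell time, and that should pull TIMP-1 down too. It barely moves. We could imagine late death, after most TIMP-1 has accumulated but before MMP-3 peaks, although that needs both substantial killing and convenient timing. Selective suppression is likelier, and a viability reading at 24 hours would close the gap.

We shouldn't credit the protein normalisation for that reassurance. If the medium still contains 10% FBS, it holds roughly 3–4 mg/mL of serum protein, swamping anything the cells release. We are dividing by nearly a constant, which neither corrects for cell number nor creates a selective fall in MMP-3.

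What dose does our cell experience? Therapeutic plasma contains 10–20 μg/mL, about 90% of it bound, while dilute serum binds much less. Our top dose is therefore well above usual free exposure, and near enough to the solubility limit that we should look for crystals. That limits clinical extrapolation while leaving the culture comparison intact.

We could conclude that high-dose phenytoin reduces LPS-stimulated MMP-3 accumulation while sparing TIMP-1, lowering the MMP-3/TIMP-1 ratio by about a third, with little effect at 15 μg/mL. That supports a shift in this pair towards inhibition, most likely through reduced MMP-3 production or secretion. Because immunoassays measure abundance, we would need an activity assay to claim less proteolysis, and we would not yet have shown an effect at therapeutic exposure.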